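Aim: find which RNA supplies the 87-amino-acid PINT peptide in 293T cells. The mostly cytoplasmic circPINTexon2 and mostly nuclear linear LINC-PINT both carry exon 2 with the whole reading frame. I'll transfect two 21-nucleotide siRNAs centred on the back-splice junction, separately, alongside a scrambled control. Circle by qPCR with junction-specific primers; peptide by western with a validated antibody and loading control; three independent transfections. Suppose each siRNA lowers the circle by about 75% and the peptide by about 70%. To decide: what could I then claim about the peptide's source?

The inference depends on the junction siRNAs differing from the scrambled control chiefly in their ability to destroy the circle. Transfection stress should largely cancel in that comparison, but sequence-specific effects would not. The obvious candidate is linear LINC-PINT, which contains each half of the junction sequence, at opposite ends of exon 2.

A centred 21-nucleotide siRNA, however, has only about ten or eleven contiguous matches to either site. Efficient Argonaute cleavage needs pairing through the seed and across the centre into the other half of the guide, which the linear RNA lacks unless its neighbouring exons happen to resemble the junction. Seed pairing alone could cause microRNA-like repression, but a single such site usually has a modest effect, especially outside a 3′ untranslated region. For the linear RNA to be the real source, both siRNAs would have to suppress its output by about 70% through these partial matches. That is unlikely. Measuring it with primers spanning a linear exon junction would be a useful confirmation.

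An unrelated off-target effect on peptide production or stability would also escape the scrambled control. The two siRNAs necessarily overlap, but shifting the sequence changes the seed, so two equally large off-target effects that both track circle depletion would be a considerable coincidence. The RNAs' locations also favour the simple reading, since the circle is mainly where the ribosomes are.

The result would therefore support the claim that circPINTexon2 is the principal source of the 87-amino-acid peptide in 293T cells under these conditions. If peptide abundance is proportional to template and has approached its new steady state, 70 divided by 75 suggests that roughly nine-tenths comes from the circle, although western blot precision does not justify an exact fraction. A minor contribution from linear LINC-PINT remains possible, so the claim should be predominant rather than exclusive origin.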